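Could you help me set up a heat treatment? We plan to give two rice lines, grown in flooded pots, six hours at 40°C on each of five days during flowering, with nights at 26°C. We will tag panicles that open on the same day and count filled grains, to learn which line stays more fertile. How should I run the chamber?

Different flowering dates would normally worry me, but your tagging takes care of that.

You will have leaves in hot air above wet roots, and any shoot dries if it loses water faster than it is resupplied. That probably explains why young hydroponic rice, held near 42°C for days without a break, survives better in saturated air. To dominate an assay, however, the shortfall has to build into serious dehydration.

Flowering rice on a six-hour daily exposure at 40°C loses fertility without wilting, so the seedling result gives you no reason to humidify. Keep the chamber at its ordinary moderate humidity, time the heat to cover the hours when florets open, and compare each line's percentage of filled grains with its own unheated controls.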